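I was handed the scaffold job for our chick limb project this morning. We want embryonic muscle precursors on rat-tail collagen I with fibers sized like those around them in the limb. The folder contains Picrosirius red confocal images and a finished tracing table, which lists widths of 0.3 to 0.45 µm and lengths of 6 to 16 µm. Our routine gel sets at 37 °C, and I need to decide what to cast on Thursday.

Collagen fiber size depends on the conditions during assembly, and uncrowded gels come out finest. If I needed long, thick bundles like those of mature perimysium, I would use 8 kDa polyethylene glycol at 100% fractional volume occupancy, since cold gelation would probably leave me short. But nothing in my table reaches 0.5 µm in width or 20 µm in length, so plain collagen already suits this target. I will cast our routine gel for an hour at 37 °C and trace its reflectance images the same way to confirm.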